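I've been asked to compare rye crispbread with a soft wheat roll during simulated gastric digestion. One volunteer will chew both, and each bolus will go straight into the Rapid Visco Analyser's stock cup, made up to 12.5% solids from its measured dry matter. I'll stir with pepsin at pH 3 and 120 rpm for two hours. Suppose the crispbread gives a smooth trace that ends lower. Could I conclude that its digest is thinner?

The obvious objection is that the foods take up different amounts of saliva, but matching the solids deals with that dilution.

I'm less comfortable about starting with one sticky mass in thin liquid, inside a vessel with a featureless wall. A mass that is free to travel with a stirrer can stay whole for a long time, probably because nothing holds one side of it back while the other is pushed. The instrument still reports a number, but that number needn't describe a mixture.

Here the bolus could circle on the paddle with much of the food still locked inside. I might then call the crispbread digest thinner when it was merely less well dispersed. I can't correct for this afterwards, since neither the size nor the sign of the error is known, and a smooth trace doesn't prove that the lump has gone.

So I couldn't draw that conclusion from the stock cup. I'll keep the standard paddle and attach three plastic baffles, each 1 × 1 × 50 mm, vertically and 120° apart, closing the gap from 1.9 mm to about 1 mm. In a pilot I'll confirm that the paddle turns freely, the strips survive warm acid and no lump rides round. Logging every second, I'll treat brief spikes, probably fragments catching, as a qualitative record of breakup, and compare the foods on their final baseline viscosity.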